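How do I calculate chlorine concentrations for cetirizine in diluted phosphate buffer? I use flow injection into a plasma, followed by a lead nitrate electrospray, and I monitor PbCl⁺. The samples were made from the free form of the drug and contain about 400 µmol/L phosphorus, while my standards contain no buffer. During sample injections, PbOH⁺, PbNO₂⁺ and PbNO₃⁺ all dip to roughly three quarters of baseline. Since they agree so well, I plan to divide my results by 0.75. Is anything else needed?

Dividing by 0.75 would probably leave your answers a fifth to a quarter too high. The three ions can fall together without taking the chlorine response down equally. Phosphoric acid converts them to PbH₂PO₄⁺, which probably still reacts with HCl to give PbCl⁺. With lead and phosphorus, expect the real loss to be only about a third of the reagent loss.

The essential job is to measure that loss directly. Prepare one cetirizine concentration in several buffer strengths, from zero to just above your sample level. For each, calculate S, the chlorine signal divided by that of the unbuffered standard, and f, the surviving fraction of the original reagent ions. Take wide scans as well, looking for PbH₂PO₄⁺ and other new lead species.

Then divide your blank-subtracted results by the S measured at your buffer strength. Between levels, you can fit S ≈ f + α(1 − f), where α is the apparent relative reactivity of the converted ions. A starting guess of 0.7 predicts S a little above 0.9 for you. This is an unvalidated approximation, so fit your own α whenever the setup or matrix changes.

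Next, spike actual samples and check recovery. The explanation is inferred, and the tolerance is not established for complex matrices or above about 500 µmol/L phosphorus. Inspect your blanks too, since chloride in the lead salt can raise the detection limit.

If you ever change metals, look for a multiply charged one with a first aqueous chloride log K above 1 and above its nitrate value. Those constants help predict gas-phase selectivity. Consider nitrite as well, because the plasma generates HNO₂, and avoid metals that hydrolyze strongly. Compare candidates by sensitivity and by sensitivity per total reagent intensity, counting hydrates. Do not expect barium to share lead's tolerance.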